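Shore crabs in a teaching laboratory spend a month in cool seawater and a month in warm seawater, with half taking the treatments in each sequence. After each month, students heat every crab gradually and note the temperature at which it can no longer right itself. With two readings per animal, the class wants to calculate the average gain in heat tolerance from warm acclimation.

Let the true cold and warm limits be C and W. Suppose earlier warmth and testing add h to a later cold reading, while earlier cold adds nothing. Cold-first animals yield W − C, and warm-first animals yield W − C − h. Their average, W − C − h/2, remains biased.

In killifish, h can be around 1°C. Crabs need their own check, so compare sequences at each temperature, with confidence intervals. If only cold readings differ, estimate W − C from first-month readings. Next time, start cold or lengthen the cold stay that follows warmth.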